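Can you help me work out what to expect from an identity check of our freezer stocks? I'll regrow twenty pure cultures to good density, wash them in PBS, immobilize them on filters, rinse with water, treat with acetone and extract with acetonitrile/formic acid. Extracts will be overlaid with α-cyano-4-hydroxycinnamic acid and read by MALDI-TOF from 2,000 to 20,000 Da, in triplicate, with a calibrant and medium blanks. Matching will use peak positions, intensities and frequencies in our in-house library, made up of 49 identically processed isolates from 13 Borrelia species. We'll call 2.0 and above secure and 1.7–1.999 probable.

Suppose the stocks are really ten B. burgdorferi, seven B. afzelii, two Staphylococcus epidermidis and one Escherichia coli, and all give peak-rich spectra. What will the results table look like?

Spectra in this range are dominated by abundant small proteins, many of them ribosomal, whose masses differ between species. Your stocks and references are processed identically, so the Borrelia should match well, assuming these two common species are among your 13. Related Borrelia share peaks and may score respectably as runners-up, but the correct species should rank first.

With only Borrelia to choose from, could the other three stocks pass by chance? The software may list a nearest entry, but the score measures how well the spectra agree, and it doesn't rise because better candidates are missing. Reaching 1.7 takes agreement across a substantial part of the peak pattern. Staphylococci and E. coli are so distant from spirochaetes that only a few peaks should coincide, leaving them well short.

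The blanks should give no identification, and the triplicates should agree, although an occasional Borrelia spot may slip into the probable range. Expect 17 correct species identifications and three unidentified stocks, which would need a broader library or 16S sequencing to name.

| True identity | Stocks | Expected best score | Reported result |
|---|---|---|---|
| B. burgdorferi | 10 | Generally 2.0 or above | B. burgdorferi |
| B. afzelii | 7 | Generally 2.0 or above | B. afzelii |
| S. epidermidis | 2 | Well below 1.7 | No reliable identification |
| E. coli | 1 | Well below 1.7 | No reliable identification |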